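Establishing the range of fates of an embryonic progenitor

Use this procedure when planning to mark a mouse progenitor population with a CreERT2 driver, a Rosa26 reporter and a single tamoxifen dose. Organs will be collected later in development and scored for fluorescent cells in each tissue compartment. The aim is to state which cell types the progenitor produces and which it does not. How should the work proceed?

The same pulse can label very different numbers of cells in different Rosa26 reporters, so a blank compartment may still contain descendants.

1. Choose the reporter deliberately. For Wnt2-CreERT2 at E8.5, take R26R-EYFP, which typically exceeds mTmG more than tenfold in embryonic lung. Other drivers, doses and stages need their own check.
2. Revisit blank compartments in marker-stained 150 μm confocal slices. Finding rare cells may save a cross.
3. Before excluding a fate, breed the driver to EYFP/mTmG mice. Littermates then share a pulse but differ in reporter.
4. Induce two or three litters and leave one uninduced, since leak can mimic a fate.
5. Obtain totals by flow cytometry with separate GFP and YFP filters, and compartment counts by matched imaging. Together these distinguish general underlabeling from a missed fate.
6. Accept a fate seen with either reporter if controls are clean. Absence with both supports exclusion without proving it.
7. Record every negative as "not detected" until the comparison is complete.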